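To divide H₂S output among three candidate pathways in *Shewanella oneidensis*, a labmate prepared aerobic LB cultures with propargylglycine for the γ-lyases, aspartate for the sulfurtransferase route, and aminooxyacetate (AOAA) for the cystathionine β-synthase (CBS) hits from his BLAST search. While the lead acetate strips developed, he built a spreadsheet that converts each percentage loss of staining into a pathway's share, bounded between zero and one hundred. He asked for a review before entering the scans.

The spreadsheet needs to accept increases, because AOAA is likely to cause one. The CBS hits in this organism are the cysteine synthases CysK and CysM, which join sulfide to O-acetylserine. AOAA attacks the pyridoxal phosphate they depend on. With MdeA still supplying sulfide, slower removal means more gas escapes. This sink matters even in LB, where 50 μM AOAA or removal of cysK is enough to raise H₂S. His formula would record that effect as zero.

He should relabel each candidate by whether its reaction makes or uses sulfide. He should then divide each signal by cell density and report the treated-to-untreated ratio, with values above one meaning greater net release. Control strips must be unsaturated, and methylene blue should establish the size of the change. An AOAA dilution series is also needed, since large doses may suppress γ-lyases.

Before naming CysK as the target, he should check that deletion raises release, complementation reverses the rise, and AOAA adds little in the mutant. Even then, inhibition is inferred until he assays the enzyme itself.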